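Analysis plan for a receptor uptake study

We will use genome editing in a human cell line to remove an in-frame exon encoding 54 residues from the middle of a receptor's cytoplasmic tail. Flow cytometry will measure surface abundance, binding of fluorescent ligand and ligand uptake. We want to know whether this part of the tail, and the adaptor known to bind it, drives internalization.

Uptake values come from fluorescence carried into cells by the whole edited receptor, so they reflect the remaining tail as well as the missing part. A large internal deletion can eliminate a function of an intact neighboring segment while other functions persist. This is known from reporter assays of one adenoviral E1A activity in one cell line. We will guard against it here, even if surface abundance and binding are normal.

If uptake is lost, we will express three tagged series in receptor-null cells, with wild-type and empty-vector controls.

1. Adjoining deletions of 10 to 25 residues will cover the exon's segment and both sides.

2. Tails trimmed from either end, kept on the receptor's membrane anchor, will test for uptake of normal specificity without the segment.

3. Short deletions that block uptake will be refilled with equally long unrelated sequence, with each function scored separately. Recovery will point to a spacing role.

A working tail lacking the segment will show that it is not essential, whereas failed tails will be inconclusive. We will name a region or adaptor only after reading all three series together.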